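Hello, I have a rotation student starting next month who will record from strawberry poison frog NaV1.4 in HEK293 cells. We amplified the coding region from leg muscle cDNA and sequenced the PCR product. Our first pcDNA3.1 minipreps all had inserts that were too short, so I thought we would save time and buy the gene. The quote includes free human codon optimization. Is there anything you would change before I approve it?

Yes, change the design. Your short inserts suggest rearrangement in E. coli, and poison frog NaV1.4 can remain unstable after routine optimization, which aims for expression. Ask for DNA that is as different as possible from the native gene but encodes the same protein.

1. Using your directly sequenced PCR product as the reference, replace each codon with its most different synonym.
2. Clear out new repeats, promoter-like motifs, GC extremes and stretches of rare codons.
3. Score candidates by dividing matching bases by coding length. Take the lowest practical score, since no safe cutoff is known, and check the translation.
4. Decline the free optimization in writing, because it would undo your choices.
5. Regrow the delivered plasmid to check that it stays intact, then digest and fully sequence each batch for transfection.

Support for this approach comes from very few frog genes, so that regrowth check matters. Have your student record mock-transfected cells too. An intact frog construct may give only a fraction of the current of human NaV1.4.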